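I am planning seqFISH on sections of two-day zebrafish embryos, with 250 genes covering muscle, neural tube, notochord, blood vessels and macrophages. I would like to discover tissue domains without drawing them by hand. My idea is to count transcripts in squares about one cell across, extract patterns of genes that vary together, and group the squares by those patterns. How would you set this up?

A seqFISH run yields a gene name and coordinates for each detected molecule, so your grid decides which molecules are counted together. That matters for independent component analysis (ICA). With similar panels in mouse brain, 10 µm squares can spend many components on lone genes, whereas 40 µm squares spend far fewer and still recover scattered cell types. Embryos may behave differently, and their structures are small, so compare widths first.

Grid one section at 10, 20 and 40 µm. For each grid, remove squares with under five transcripts, run sctransform on all genes and fit 100 FastICA components. Make each component's most extreme weight positive, retain those with kurtosis above 3, and cluster on the ones whose genes and maps you can interpret.

Count components in which only one gene reaches an absolute loading z-score of 3, but let the biology decide. Do macrophages and vessels each keep several coherent markers? Can you name the clusters? Since you need to outline narrow organs, map the embryos at the finest width where both answers are yes.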